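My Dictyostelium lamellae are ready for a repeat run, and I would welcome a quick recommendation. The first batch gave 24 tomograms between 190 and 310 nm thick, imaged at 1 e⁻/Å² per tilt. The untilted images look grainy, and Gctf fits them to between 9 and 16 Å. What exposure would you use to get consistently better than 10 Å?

I would change the milling first. Grainy as those images look, even eight times the dose should mostly improve Gctf's confidence, leaving the resolution limit about where it is. That limit tracks thickness, probably through the range of defocus within the slab. Plot your 24 fit limits, taken at zero tilt to the lamella, against local thickness, and mill to where they beat 10 Å. Try 180 nm or less as a provisional goal. Then remeasure thickness and fits at unchanged exposure, because the gain is not guaranteed.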